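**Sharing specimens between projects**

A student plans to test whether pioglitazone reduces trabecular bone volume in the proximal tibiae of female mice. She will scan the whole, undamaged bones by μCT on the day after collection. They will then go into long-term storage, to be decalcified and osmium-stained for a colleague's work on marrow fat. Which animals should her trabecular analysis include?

All of them qualify. Exclusion becomes an issue when fat is measured in osmium-stained tibiae, because those with a ruptured proximal cortex read low for proximal and total fat, however good their distal staining. Her colleague must inspect for that.

Her own measurements come from images taken before storage and decalcification, and no later break can change those images. She should define the same region below the growth plate in each scan, apply a common threshold, divide bone volume by the region's volume, and compare the groups using every animal.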